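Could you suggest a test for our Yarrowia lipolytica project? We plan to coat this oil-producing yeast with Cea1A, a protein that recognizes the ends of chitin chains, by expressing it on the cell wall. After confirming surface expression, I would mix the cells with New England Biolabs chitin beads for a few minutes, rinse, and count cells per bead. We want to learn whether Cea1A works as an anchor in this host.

An adhesion count depends on the bead's surface as well as the protein. In baker's yeast, Cea1A gives no specific attachment to these beads in a brief test, yet works efficiently after chitinase partially digests them. If Yarrowia behaves likewise, you would discard a good anchor.

Treat half your beads with Trichoderma viride chitinases and rinse away the released sugars. Count Cea1A cells and parental cells on both halves. If untreated beads selectively hold Cea1A cells, drop the digestion. If neither half does, vary the digestion before judging. If only treated beads do, adopt them and check that free N-acetylglucosamine competes.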